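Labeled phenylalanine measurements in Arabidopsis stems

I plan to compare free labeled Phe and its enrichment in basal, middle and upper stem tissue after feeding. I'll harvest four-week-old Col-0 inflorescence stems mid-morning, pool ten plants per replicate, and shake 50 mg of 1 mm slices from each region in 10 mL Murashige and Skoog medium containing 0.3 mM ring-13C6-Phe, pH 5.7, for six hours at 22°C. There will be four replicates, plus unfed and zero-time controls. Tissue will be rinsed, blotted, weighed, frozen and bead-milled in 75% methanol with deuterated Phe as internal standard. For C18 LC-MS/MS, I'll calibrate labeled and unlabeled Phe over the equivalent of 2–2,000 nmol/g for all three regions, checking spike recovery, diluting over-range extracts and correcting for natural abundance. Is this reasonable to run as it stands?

Lignifying stems consume phenylalanine quickly, so it is worth checking whether the feed will last. Each flask contains 3 µmol of labeled Phe, equivalent to 60,000 nmol per gram of tissue. Even at a generous rough estimate of 1,000 nmol per gram per hour, six hours would use only a tenth of it. Depletion is therefore unlikely to create differences among regions. Slices 1 mm thick, shaken in that much medium, should also have reasonable access to both label and oxygen.

Rapid consumption could still keep the free pool small, particularly in strongly lignifying tissue, while other regions accumulate much more. Your calibration spans a thousandfold range and reaches 2 nmol/g, below the tens of nmol/g I would roughly expect for endogenous Phe. Dilution covers the upper end. Deuterated Phe and spike recovery address differences in matrix effects between woody and soft tissue, and the six-dalton shift separates the tracer well from natural isotopes.

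Carryover of medium could inflate both labeled Phe and enrichment. One microliter retained on 50 mg would contribute about 6 nmol/g, but you rinse and blot, and the zero-time controls estimate what remains on the surface. They will not fully capture label that diffuses into cell walls and vessels over six hours. That would matter for a claim about cytosolic enrichment, but much less for the tissue-level measurement you describe.

Slicing will also induce some wound-related phenylpropanoid metabolism, and enrichment will reflect uptake, synthesis and consumption together. These would complicate an estimate of flux in intact stems. Your aim, however, is to compare the labeled pool and its enrichment after the same feeding treatment, which requires neither an undisturbed plant nor isotopic steady state. Differences in water content affect amounts per gram but cancel out of the enrichment ratio.

I would run this as it stands. I am fairly confident that the risks from substrate depletion, detection limits and carryover are adequately covered for the comparison you intend to make.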